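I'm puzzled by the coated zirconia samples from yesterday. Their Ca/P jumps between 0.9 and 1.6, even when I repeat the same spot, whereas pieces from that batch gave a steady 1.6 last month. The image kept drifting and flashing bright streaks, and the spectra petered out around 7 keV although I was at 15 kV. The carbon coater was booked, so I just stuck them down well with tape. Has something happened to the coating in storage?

Your coating is almost certainly fine, and the samples were charging. Zirconia is an insulator, so tape underneath can't drain charge from the top surface, hence the drift and streaks.

The spectrum is the giveaway. At 15 kV, the background should extend to 15 keV. A cutoff at 7 keV means the surface sat at roughly minus 8 kV, slowing the incoming electrons. Calcium takes more energy to excite than phosphorus, so the apparent Ca/P falls and wanders as the charge fluctuates. Discard yesterday's numbers.

Apply about 20 nm of carbon and run carbon paint or copper tape from the top face to the stub. Remeasure at 15 kV, ideally alongside one of last month's pieces. Once the background reaches 15 keV and the image holds still, I'd expect 1.6 again. If it still cuts off early, check the connection to the stub.

If the coater is still booked, use variable pressure mode if you have it, starting around 30 to 50 Pa and staying away from edges because the gas scatters the beam. Avoid substituting gold or platinum, whose peaks overlap phosphorus. Zirconium overlaps it too, so include it in the peak fit and keep last month's processing settings.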